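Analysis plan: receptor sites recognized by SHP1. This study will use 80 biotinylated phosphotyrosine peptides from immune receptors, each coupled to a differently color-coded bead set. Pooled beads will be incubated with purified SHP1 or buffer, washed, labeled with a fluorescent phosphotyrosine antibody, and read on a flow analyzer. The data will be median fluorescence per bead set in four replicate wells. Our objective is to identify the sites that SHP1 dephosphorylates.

SHP1 has two SH2 domains that bind phosphotyrosine, the same group the detection antibody must reach. Enzyme retained on a bead could therefore lower fluorescence with no hydrolysis, and comparison with buffer alone would count that site as a substrate.

For well-stained bead sets, we will compute 1 − (treated median / buffer median) and regard high values as candidates. Three assessments will follow.

**Retained protein.** Parallel wells will be stained for SHP1. Other treated and buffer beads will receive 6 M then 3 M urea, 20 minutes each, and water washes before labeling, once we have verified that bead codes and peptide attachment survive. Recovered fluorescence will be scored as masking.

**Catalytic dependence.** We will run equimolar inactive SHP1 and, separately, active SHP1 with 100 µM orthovanadate. Inhibitor protection alone will not be decisive, because it can reflect blocked binding. Sites dimmed by the mutant will remain under investigation as possible trapped substrates.

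**Product.** Leading candidates, one random non-hit and a known substrate will undergo HPLC time courses in solution. Only candidates yielding dephosphorylated peptide will be reported as substrates.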